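Yeast that need both halves of a split essential gene would seem safe to grow without selection, since neither half can be discarded. Yet where the halves overlap, intact protein can return overnight, probably because cells that rejoin them outpace their sickly neighbours.

Likewise, yeast set to cut their genomes nonstop with Cas9 leave survivors that mostly lack the enzyme's gene, probably because shedding it stops the damage. Both cultures keep their labels while losing the property that the labels describe.

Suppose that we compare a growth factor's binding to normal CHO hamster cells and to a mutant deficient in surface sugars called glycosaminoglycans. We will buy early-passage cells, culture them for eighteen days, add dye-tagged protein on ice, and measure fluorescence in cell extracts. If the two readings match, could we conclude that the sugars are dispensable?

Here too, generations pass between defining a strain and testing it, enough for atypical cells to become typical. Sugar-making cells, like the yeast with restored protein or no Cas9, would weaken the intended contrast and make important sugars look unimportant.

Matching readings might therefore mean a failed control. Cells bearing the glycosaminoglycan heparan sulfate can overrun even a newly bought mutant stock within weeks. The evidence is limited and the cause unknown, so no yeast remedy can simply be borrowed. Instead, stain both lines for heparan sulfate on assay day and inspect individual cells by flow cytometry. If the mutant includes positives, regrow it from single cells and repeat the binding test on a uniformly negative clone.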